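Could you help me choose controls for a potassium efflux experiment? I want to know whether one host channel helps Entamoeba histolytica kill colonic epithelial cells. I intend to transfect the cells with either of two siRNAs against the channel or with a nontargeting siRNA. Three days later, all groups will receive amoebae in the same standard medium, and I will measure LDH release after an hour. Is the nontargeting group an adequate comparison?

Yes, it is. Extra comparisons become necessary when efflux is probed with high added KCl, because the sodium and choline chloride controls can themselves protect against amoebae and make potassium look nonspecific. You are silencing a host gene and challenging every group in the same medium, so there is no added salt to account for.

1. Confirm knockdown on the day of challenge, preferably at the protein level.
2. Check that the three groups have similar cell density and viability, then give them equal numbers of amoebae.
3. For each siRNA, include wells without amoebae for spontaneous release and wells with detergent for maximum release.
4. At 60 minutes, calculate percent killing as 100 × (challenged − spontaneous) / (maximum − spontaneous).
5. Compare each targeting siRNA with the nontargeting one across independent transfections.

Agreement between the two siRNAs makes an off-target explanation less likely. Go ahead with your design, and if both reduce channel expression and killing, conclude that the host channel contributes.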